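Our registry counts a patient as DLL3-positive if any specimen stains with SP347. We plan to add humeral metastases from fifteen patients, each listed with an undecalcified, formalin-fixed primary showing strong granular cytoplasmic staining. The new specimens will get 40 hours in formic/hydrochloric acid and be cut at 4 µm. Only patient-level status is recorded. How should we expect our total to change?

Duplicate counting might worry some, but you record each patient only once.

The new samples do face a treatment harsh enough to push a readout either way. Such long acid exposure can fade true DLL3 staining and give negative cells false membranous staining, so it may well affect these slides. To corrupt your total, however, a bone result would have to decide someone's status.

None can, because all fifteen patients already qualify through their primaries. A spurious positive adds nobody, and a lost signal removes nobody. Expect the total to stay exactly the same. Process the specimens as planned, and keep all fifteen patients listed as positive.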